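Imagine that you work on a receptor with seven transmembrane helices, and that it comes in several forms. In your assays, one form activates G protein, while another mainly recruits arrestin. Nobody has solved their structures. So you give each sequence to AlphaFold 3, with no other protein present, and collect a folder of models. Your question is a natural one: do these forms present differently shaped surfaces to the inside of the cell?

Before you measure anything, look at the floppy C-terminal tail that everyone hides. Where has it gone? Sometimes the predictor puts it right where G protein or arrestin belongs. Think of a foot in a door. You would expect the helices to stand wider around it.

You may object that the tail has terrible pLDDT. But that score only tells you the program is unsure about those residues. It still made room for them. And if you erase a foot from a photograph, does the door swing shut? You need a new photograph. Take the tail out of the sequence and predict again.

Here is how. Start by counting the original models with an occupied cavity, and compare their width with the others. We have no good general numbers for this effect, so get your own. Then cut just after helix 8, where related structures and falling confidence tell you order ends. Make sure that helix still forms and a neighboring cut tells the same story.

Give every form that same ending and its own mature beginning, without a signal peptide. Cleavage products get separate jobs. Watch for the N-terminus settling into the ligand pocket, which can happen even without cleavage. Run twenty seeds, five models apiece.

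Now measure between alpha carbons. Use generic positions 3.50 to 6.36 and 5.58 to 8.47 inside, and two distances across the ligand pocket outside. Draw each pair as a two-dimensional histogram and mark experimental active and inactive structures.

Ask first what truncation changed. Lost opening implicates the tail, while surviving opening might come from the N-terminus or the training data. Only then ask how the truncated forms differ from each other.

What you get is a hypothesis to take to a recruitment assay or a mutagenesis experiment. A hundred models are not a hundred molecules at equilibrium. And if your receptor really does bind its own tail, you have cut away some biology too.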